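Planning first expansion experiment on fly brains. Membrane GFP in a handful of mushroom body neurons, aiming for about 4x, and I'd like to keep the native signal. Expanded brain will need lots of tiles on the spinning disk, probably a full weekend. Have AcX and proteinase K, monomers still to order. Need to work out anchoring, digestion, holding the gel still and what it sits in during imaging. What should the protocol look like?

I'd use standard proExM with gentle digestion, expecting to retain roughly half the GFP signal. Fix in 4% methanol-free formaldehyde for 20 to 30 minutes, wash in PBS with 0.3% Triton, and anchor in 0.1 mg/ml AcX overnight at room temperature.

The monomer solution is 8.6% sodium acrylate, 2.5% acrylamide, 0.15% bisacrylamide and 2 M NaCl in PBS. Reject acrylate that dissolves strongly yellow. Soak brains in it overnight at 4°C, then for 30 minutes on ice with 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and 0.2% APS added. Gel for two hours at 37°C.

Digest overnight at room temperature in the dark with 8 U/ml proteinase K in 50 mM Tris pH 8, 1 mM EDTA, 0.5% Triton and 1 M NaCl.

Order EDTP (Quadrol, distinct from EDTA) with your monomers, as it helps native GFP last through days of imaging. Expand through four 20 minute washes in water with 1% (w/w) EDTP, and image in the same solution. Its benefit in fly proExM gels is uncertain, so compare it with a gel expanded in water and equilibrated in about 1 mM Tris pH 8 to 8.5, which is your fallback. Either may cost a little expansion, but plain water absorbs CO2 over a weekend and acidity dims GFP. Measure the final size. Blot the gel, place it brain side down on poly-L-lysine coated glass, submerge, seal and let it settle for an hour.

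Check your water objective's working distance, as the brain will approach 1 mm thick. Tile only around your neurons, keep exposure low, and trial one brain in each solution overnight for drift and fading. If fine branches are too faint, stain with anti-GFP and Alexa Fluor 488 before anchoring.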